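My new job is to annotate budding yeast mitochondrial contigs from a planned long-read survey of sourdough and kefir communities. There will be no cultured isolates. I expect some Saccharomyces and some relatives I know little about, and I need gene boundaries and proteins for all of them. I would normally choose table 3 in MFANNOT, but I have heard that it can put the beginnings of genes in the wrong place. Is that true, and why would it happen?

Yes, it is true. With table 3, MFANNOT can pick AUA as the start codon and misplace many 5′ ends in budding yeasts. My contigs will be the same kind of input, even though they come from a mixed sample.

The likeliest reason is that table 3 treats AUA as methionine, making it look like an acceptable start, while table 4 treats it as isoleucine. Why the calls are biologically wrong is less clear to me. Perhaps these mitochondria do not ordinarily initiate at AUA, though some bad ends might be start or intron mistakes that either table would give.

So what do I need to do? First, I will run the contigs under both tables, along with the curated S. cerevisiae reference, whose boundaries I can look up. Before editing anything, I will align the core genes with curated homologs. This is the step that decides things: does an AUA start under table 3 become the conserved AUG under table 4? I must count small shifts as well as large ones, in both directions.

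If I see that, I will begin by trying the table 4 start and end coordinates. I cannot simply take its proteins too. In Saccharomyces they would have leucine where CUN means threonine, and isoleucine where AUA means methionine, so those coding sequences need their own translation with table 3.

For the unfamiliar yeasts, I can infer each code with Codetta, keeping different organisms' contigs apart. Threonine at CUN points me to table 3, although that is only an approximation if the AUA reassignment lacks support. Otherwise I will use table 4, with no second translation needed.

Last, I will look for truncated genes and long extensions from misannotated introns or readthroughs, which can survive the switch and need hand correction. I will set up the paired runs on a few contigs and the reference before processing the whole survey.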